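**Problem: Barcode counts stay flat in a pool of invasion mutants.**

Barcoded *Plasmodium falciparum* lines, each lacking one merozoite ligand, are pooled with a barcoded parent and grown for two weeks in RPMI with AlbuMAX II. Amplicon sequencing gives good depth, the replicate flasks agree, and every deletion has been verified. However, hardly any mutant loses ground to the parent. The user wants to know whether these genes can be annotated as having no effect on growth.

A barcode's trajectory measures fitness only in the medium used. A ligand deletion that looks almost neutral in AlbuMAX can cost several times more in human serum, and deeper sequencing cannot reveal that.

Before annotating, adapt each line separately for two cycles to 10% human serum and to 0.5% AlbuMAX II. Rebuild the pools and grow them simultaneously with the same erythrocytes. Regress ln(mutant reads/parent reads) on cycle number, and report the negative slope as the cost in each medium. Evidence covers few ligands, so compare the slopes gene by gene.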